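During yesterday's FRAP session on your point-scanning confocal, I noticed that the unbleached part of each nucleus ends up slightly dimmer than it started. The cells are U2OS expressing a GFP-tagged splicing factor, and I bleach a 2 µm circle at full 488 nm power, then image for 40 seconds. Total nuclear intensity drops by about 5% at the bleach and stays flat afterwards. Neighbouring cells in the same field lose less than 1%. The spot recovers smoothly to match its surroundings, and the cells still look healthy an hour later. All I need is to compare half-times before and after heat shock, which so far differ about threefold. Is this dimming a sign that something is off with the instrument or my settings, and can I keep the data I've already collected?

Nothing is wrong, and you can keep your data. The bleach permanently darkens a fraction of the GFP in the nucleus, about 5% in your case. As bleached and unbleached molecules mix, that loss spreads out, so the whole nucleus ends up slightly dimmer. The flat total intensity afterwards and the stable neighbours show that imaging itself causes very little bleaching.

If you aren't already doing so, use double normalisation:

1. Subtract the background, measured outside the cells, from both the spot and the whole nucleus.
2. Divide the spot intensity by the whole nuclear intensity in each frame.
3. Divide that ratio by its prebleach average, so that complete recovery reaches 1.
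4. Fit each cell separately, taking the half-time as the time to get halfway from the first postbleach value to the plateau.

Without this correction, the loss can look like a small immobile fraction. Because your total intensity is constant after the bleach, though, correcting it only rescales the recovery, and your threefold difference in half-time will stand.

Carry on with the same spot size, bleach settings and frame rate in both conditions. Place the spot consistently with respect to speckles, too, since heat shock can redistribute splicing factors.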